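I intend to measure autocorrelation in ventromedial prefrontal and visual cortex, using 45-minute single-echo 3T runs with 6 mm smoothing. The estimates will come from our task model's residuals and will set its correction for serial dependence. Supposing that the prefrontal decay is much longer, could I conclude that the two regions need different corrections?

This resembles a familiar trap, in which something incidental boosts a score and is mistaken for the property sought. Software locating a small image within a tissue slide, for instance, can prefer the wrong spot because it rewards tissue paired with empty glass. Near the sinuses, poor signal can similarly masquerade as long neural timescales, probably by contributing slow noise. Labs differ on this, so check it if you ever make a claim about neurons.

The error requires attributing the persistence to a particular source, though, and your question makes no such attribution. Slow noise makes successive residuals dependent just as slow neural activity does, and your correction must cover both. So yes, a clearly longer decay would justify different corrections. Estimate the autocorrelation locally, leave it unadjusted for signal quality, and prewhiten as usual.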